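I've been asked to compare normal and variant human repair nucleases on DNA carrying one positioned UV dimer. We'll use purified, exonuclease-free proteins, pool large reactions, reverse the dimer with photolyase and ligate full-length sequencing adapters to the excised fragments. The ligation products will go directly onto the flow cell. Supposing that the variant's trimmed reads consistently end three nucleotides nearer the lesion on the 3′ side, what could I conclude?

Most people would worry about nibbling after excision, but these reactions contain no exonuclease.

What catches my attention is that enzymes handle the fragments before I see them, and such handling can produce new species that look original. A three-nucleotide shift is just what ordinary excision repair sequencing can fake. There, KAPA HiFi amplifies fragments missing their 3′ adapter, probably by mispriming on adapter-like insert bases, which trimming then removes. I'd normally look for those bases in the downstream flank, by read length, and discard matching reads if they were enriched.

However, that route needs a PCR primer to supply the missing adapter. We load ligation products directly, so there is no library PCR, and an unligated fragment stays unreadable. I'll trim and count ends as usual, and take the shift as evidence that the variant cuts closer to the lesion on this substrate.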